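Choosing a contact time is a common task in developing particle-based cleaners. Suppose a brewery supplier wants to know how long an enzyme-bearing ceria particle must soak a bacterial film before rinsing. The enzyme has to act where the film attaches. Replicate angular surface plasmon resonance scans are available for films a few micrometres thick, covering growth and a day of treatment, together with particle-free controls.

A soak time depends on when particles reach the base, and that arrival should be estimated from the dip's minimum reflectivity. Waiting for the resonance angle to rise can overstate the time by many hours. Loosening can keep the angle falling for some eight hours, with or without penetration, while particles already at the base scatter light and make the dip shallower.

Fit each minimum without rescaling the curve. Starting from a stable baseline, calculate ΔR(t) = R(t) − R(0) and remove the control's change. Find when ΔR first exceeds control and replicate variation and remains there. Take this as the estimated onset of detectable arrival, and test cleaning at that time and at longer soaks, since the enzyme also needs time to work. A later angle above baseline supports accumulation. The waveguide feature makes an unreliable clock because it can be indistinct and disappear mid-treatment.

These timings are not well established across systems. Restructuring, which an enzyme may cause, can also increase R, so examine confocal sections at the proposed time before specifying it.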